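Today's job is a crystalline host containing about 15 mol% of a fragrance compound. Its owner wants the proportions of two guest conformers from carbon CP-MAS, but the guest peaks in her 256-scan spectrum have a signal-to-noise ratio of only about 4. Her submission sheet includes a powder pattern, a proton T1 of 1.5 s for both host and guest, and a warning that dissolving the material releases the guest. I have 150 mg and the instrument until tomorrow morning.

Weak guest peaks in a solid that cannot be regrown make me ask what is limiting the scan count. When protons take hundreds or thousands of seconds to relax, a night holds too few scans, and dry ball-milling with a little anhydrous CuCl2 can be worth the risk to the sample. Here, though, the sheet gives 1.5 s. That is already about where such treatment would get me. Her spectrum is noisy because 256 scans amount to only minutes of useful averaging, so I will run the powder as received.

1. I will pack the rotor without grinding, spin it at a rate that keeps sidebands away from the guest peaks, and check the tuning, CP match and decoupling.
2. I will set the recycle delay to 1.3 × 1.5 s, or about 2 s, after confirming that this respects the probe's duty cycle.
3. I want a signal-to-noise ratio near 40. A tenfold improvement takes a hundred times as many scans, so, assuming her settings were similar, I need 25,600. Those take a little over 14 hours, which fits the booking.
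4. I will save the data in blocks and compare early ones with late ones, in case guest escapes during spinning.
5. I will fit the same carbon site in both conformers, inspect the residuals, and see how much the area ratio moves under reasonable changes to baseline and linewidth.
6. Because CP areas depend on transfer efficiency, I will use any remaining time to try another contact time. If the ratio appears to move, I will book a full contact-time series before calling it a population ratio.

My report will give the proportions with their uncertainty, and she can have her powder back afterwards. Ordinary overnight averaging should be all this sample needs.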